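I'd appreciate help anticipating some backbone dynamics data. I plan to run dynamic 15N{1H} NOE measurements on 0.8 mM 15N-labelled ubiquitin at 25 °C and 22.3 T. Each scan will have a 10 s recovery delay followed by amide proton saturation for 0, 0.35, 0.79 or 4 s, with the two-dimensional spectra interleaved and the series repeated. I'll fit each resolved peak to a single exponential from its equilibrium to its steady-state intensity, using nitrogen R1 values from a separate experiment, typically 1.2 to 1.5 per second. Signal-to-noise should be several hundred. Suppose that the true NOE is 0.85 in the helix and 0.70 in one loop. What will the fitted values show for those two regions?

Let's check what each step does besides its intended job. The readout pulses disturb water, which can pass saturation to amides and weaken our starting intensity. However, 10 s is roughly four water relaxation times, leaving about 2% unrecovered at worst and shifting these NOEs by only thousandths. The saturation pulses could also warm the sample, but their duty cycle is low, and interleaving spreads slow drift across all points.

Are four times enough? With R1 supplied, we fit only two intensities. The zero point fixes equilibrium, and by 4 s the build-up is over 99% complete, since exp(−1.2 × 4) is about 0.008. We have effectively measured both ends directly, and the middle points check the shape. Even a 10% error in R1 should move the NOE by only a few thousandths. Signal-to-noise of several hundred gives a rough uncertainty of 0.005, about thirty times smaller than the difference we want to see.

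We should therefore obtain about 0.85 in the helix and 0.70 in the loop, each within roughly 0.01. The intensities will fall by 15% and 30% respectively, clearly showing the loop's greater fast-timescale mobility.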